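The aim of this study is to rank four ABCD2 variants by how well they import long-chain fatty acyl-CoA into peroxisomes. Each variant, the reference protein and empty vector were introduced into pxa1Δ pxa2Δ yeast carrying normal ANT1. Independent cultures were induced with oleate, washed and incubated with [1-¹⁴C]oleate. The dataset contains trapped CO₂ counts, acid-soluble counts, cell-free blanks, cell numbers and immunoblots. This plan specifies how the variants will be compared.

The counts arise when labelled oleate is converted to oleoyl-CoA, carried into peroxisomes and oxidized. Signal above the vector background therefore reports the contribution of ABCD2 to fatty acid import.

Oleate culture misleads when octanoate oxidation is used to detect ATP delivery by ABCD2 or ABCD3 in cells lacking Ant1p. There, oleoyl-CoA apparently competes with ATP, and growth on ethanol is needed. In the present strains, Ant1p supplies ATP, and oleoyl-CoA is the very cargo being measured. We will therefore analyse the oleate-induced cultures in the standard way.

After subtracting blanks, we will sum the CO₂ and acid-soluble counts and divide by incubation time and cell number. Relative activity will be calculated as (variant rate − vector rate)/(reference rate − vector rate), provided that the reference clearly exceeds vector. Independent cultures will serve as replicates, and variants will be ranked by mean activity with confidence intervals. Immunoblots will be reported alongside, so that scarce protein is not mistaken for poor transport. Conclusions will be confined to fatty acid import.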